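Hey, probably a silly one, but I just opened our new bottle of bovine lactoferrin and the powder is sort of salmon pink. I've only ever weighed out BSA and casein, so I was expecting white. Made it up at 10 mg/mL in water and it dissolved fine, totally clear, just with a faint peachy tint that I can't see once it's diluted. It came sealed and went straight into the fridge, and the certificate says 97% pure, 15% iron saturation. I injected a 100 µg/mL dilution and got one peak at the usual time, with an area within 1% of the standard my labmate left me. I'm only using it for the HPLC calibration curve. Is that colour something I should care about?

No, salmon pink is exactly how bovine lactoferrin should look. The colour comes from the iron it binds, and 15% saturation is typical and enough to tint the powder. BSA and casein don't have those iron-binding sites, which is why you're used to white.

A clear solution and a single peak within 1% of your labmate's standard are just what you want, so go ahead with the calibration curve. Allow for the certificate's purity when calculating concentrations, and check whether moisture needs a separate correction.

Let the bottle reach room temperature before opening it so the powder doesn't pick up condensation, and freeze your stock in single-use aliquots to avoid repeated thawing.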